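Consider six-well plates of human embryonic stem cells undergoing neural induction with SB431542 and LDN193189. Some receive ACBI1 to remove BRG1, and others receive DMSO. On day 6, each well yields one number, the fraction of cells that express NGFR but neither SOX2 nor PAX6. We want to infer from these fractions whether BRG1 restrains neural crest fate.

A hasty result from dosing at induction could declare BRG1 irrelevant when it was simply removed too late.

Let induction occur at time 0, dosing start at s, and washout occur at w. BRG1's influence ends after a delay d, covering degradation and any chromatin lag, and returns after a recovery time r. Its influence is therefore absent from about s + d to w + r.

If changing fate requires that absence from induction until time T, two conditions follow: s + d ≤ 0 and w + r ≥ T. Since d is positive, s = 0 fails the first, however long dosing continues. Pretreatment alone can fail the second.

Each condition has its own adjustable time, so test them separately. Use continuous 0.5 µM ACBI1 from s = −1 day as the reference, verifying depletion at induction. Try s = 0, 1, 2 and 3 without washout. Then fix s = −1 and try w = 0, 1, 2 and 3, verifying recovery. Select the shortest exposure matching the reference.

This simplified model cannot distinguish residual protein from chromatin lag. Leads under 24 hours are untested, and other lines need their own mapping.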